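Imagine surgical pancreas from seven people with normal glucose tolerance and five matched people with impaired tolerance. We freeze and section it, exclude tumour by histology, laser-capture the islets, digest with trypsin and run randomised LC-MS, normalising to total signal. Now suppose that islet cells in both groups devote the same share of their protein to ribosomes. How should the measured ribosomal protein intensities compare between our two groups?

Normalising to total signal makes each ribosomal intensity approximately a share of all the protein captured. Equal shares in islet cells should therefore give equal readings, unless the captured material differs in composition between groups.

The main concern is acinar tissue taken along the islet boundary. Acinar cells are exceptionally rich in ribosomes, and neither tumour exclusion nor randomised run order corrects for their presence. As a rough estimate, suppose their ribosomal share is three times that of islet cells. A capture containing 5% acinar protein then reads 1.1 times the pure islet value, and one containing 10% reads 1.2 times. Even a consistent doubling of contamination in one group thus creates only about a 9% difference. A 1.5-fold difference would require that group to average about one-third acinar protein against 5% in the other. Laser capture of recognisable islets should do much better than that. Both groups also undergo the same procedure, and islets generally remain well demarcated in impaired glucose tolerance. Carry-over is therefore likely to raise both groups slightly and add scatter between donors.

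Amyloid or fibrous matrix could act in the opposite direction, diluting cellular protein in the impaired group. A 20% fall would require this extra material to supply about a fifth of the total signal. That is unlikely before overt diabetes, especially as amyloid and cross-linked collagen are poorly solubilised and digested.

The measured ribosomal intensities should be about the same in the two groups, with a ratio near one and no predictable direction of difference. If a coordinated shift did appear, acinar proteins in the same data, such as amylase, pancreatic lipase and carboxypeptidase A1, would show whether it tracked carry-over, but such a shift is not the expected result.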